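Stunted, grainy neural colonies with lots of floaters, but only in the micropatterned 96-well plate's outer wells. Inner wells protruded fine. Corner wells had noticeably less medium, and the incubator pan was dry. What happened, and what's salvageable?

This is almost certainly evaporation. With the pan dry, the outer wells lost water, concentrating salts and supplements enough to stunt and kill cells. Damage that is worst in the corners fits, and comparing the osmolality of spent outer and inner medium would confirm it.

The inner wells should be usable if their volumes are normal, though check the second ring closely. Exclude the grainy wells, since even colonies that recover may pattern differently.

1. Refill the pan with warm sterile water, check other cultures in that incubator, and schedule a weekly top-up.
2. Give the wells you keep a gentle, full medium change, because topping up leaves the excess salt behind.
3. Watch borderline wells for 48 hours. Those that regain smooth edges and stop shedding are useful for antibody tests.
4. Record well positions, and repeat any condition that sat mainly on the edge.
5. Next time, use the inner 60 wells with about 200 µL each, fill the perimeter with sterile PBS, and spread conditions across the plate. If you need all 96, use a low-evaporation lid.

Before reseeding, leave a spare plate of PBS on the same shelf for your longest feeding interval. If the corners still drop noticeably, check the door seal and move plates away from the fan.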